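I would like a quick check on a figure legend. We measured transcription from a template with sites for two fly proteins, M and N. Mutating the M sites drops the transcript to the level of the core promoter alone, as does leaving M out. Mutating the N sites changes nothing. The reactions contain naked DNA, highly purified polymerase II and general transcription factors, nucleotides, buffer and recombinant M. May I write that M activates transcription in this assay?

Yes, you may. Lost expression can mislead when the mutated sites normally hold off a repressor that is also present, and then you need a double mutant to look for rescue. Your reactions contain neither N nor an extract that could supply a repressor, so M has no such repression to relieve.

Quantify the transcripts against a recovery control, divide the signal with M by the signal without it for each template, and report that fold activation across replicates. Keep the claim to these reactions, which say nothing about what N does in embryos.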